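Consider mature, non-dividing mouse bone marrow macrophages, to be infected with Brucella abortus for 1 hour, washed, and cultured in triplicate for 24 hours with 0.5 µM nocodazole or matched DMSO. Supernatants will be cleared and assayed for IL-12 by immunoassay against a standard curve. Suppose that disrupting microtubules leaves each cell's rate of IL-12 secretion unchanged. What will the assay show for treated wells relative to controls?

The IL-12 concentration in a supernatant depends on the secretion rate per cell, the number of secreting cells, the collection time and any loss from the medium. With the rate unchanged, and time and volume matched, a difference would have to come mainly from cell number.

The obvious risk is that a day in nocodazole kills some macrophages. Standard nocodazole treatments were largely developed on proliferating lines, where prolonged exposure causes mitotic arrest followed by death, while the controls keep multiplying. Both effects depend on cells entering mitosis. These macrophages are mature and non-dividing, so treated cells will not be trapped in mitosis and controls will not outgrow them. Toxicity outside mitosis is possible, but a clear fall in IL-12 would require losing roughly a fifth or more of the cells early enough to affect accumulation. That is unlikely at 0.5 µM over 24 hours, and late deaths would matter little because the cytokine already secreted remains in the well. Cells that merely round up or loosen also continue to contribute, as the medium is not changed.

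A second possibility is that the drug alters how many cells are infected and stimulated. However, it is added after uptake and washing, so both groups start with the same infection. Later changes in bacterial trafficking would affect the reading chiefly by changing secretion per cell, which is taken to be constant.

The assay should therefore show about the same IL-12 concentration in treated and DMSO wells, with a ratio close to one within ordinary well-to-well variation.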